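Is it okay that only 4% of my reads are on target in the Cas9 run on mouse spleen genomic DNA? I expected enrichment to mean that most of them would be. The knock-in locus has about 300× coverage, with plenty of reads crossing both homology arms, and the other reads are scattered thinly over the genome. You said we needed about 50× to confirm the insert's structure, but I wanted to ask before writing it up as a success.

Yes, that's a success, and 4% is normal for a single locus. Cas9 enrichment favors adapter ligation at the cuts but doesn't remove the rest of the genome, so background still supplies most reads. A 10 kb target is only about 0.0004% of the mouse genome, which would put your enrichment in the thousands. Coverage is what matters, and you have six times what you need, with the thin, scattered background expected of a good prep.

For the write-up, I'd include:

- Report target depth, percentage on target and fold enrichment, calculated as target depth divided by mean genomic depth.
- Count the reads spanning the whole insert and both arms into flanking genomic sequence, since these establish correct integration.
- Show alignments to the expected knock-in allele, along with the lengths of spanning reads, which would reveal tandem copies or deletions.
- Give knock-in and wild-type counts separately if the mouse is heterozygous. Some bias toward the shorter allele is normal.

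Keep the conclusion to this locus, because guides in the flanks won't enrich random integrations elsewhere. If you need to exclude those, add a donor copy number assay by ddPCR. For the figure, group reads by allele in IGV and hide small indels so that nanopore errors don't obscure the structure.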